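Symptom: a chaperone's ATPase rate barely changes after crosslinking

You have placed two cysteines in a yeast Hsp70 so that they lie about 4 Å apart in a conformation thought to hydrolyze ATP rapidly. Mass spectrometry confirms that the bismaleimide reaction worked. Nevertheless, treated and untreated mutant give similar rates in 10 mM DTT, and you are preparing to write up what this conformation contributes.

Reporting that the conformation contributes little could mean mistaking two locked samples for a negative result. Such close cysteines can spontaneously form a disulfide, and opening it may take 50 mM DTT or more. Assay untreated mutant, crosslinked mutant and wild type across 0–150 mM fresh DTT. The bismaleimide stays intact, so a fall unique to untreated protein suggests a disulfide. Recalculate activation where the untreated-to-crosslinked ratio first bottoms out, maintaining that DTT level throughout. Support comes from just one helicase, so check your protein's redox state by mass spectrometry.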